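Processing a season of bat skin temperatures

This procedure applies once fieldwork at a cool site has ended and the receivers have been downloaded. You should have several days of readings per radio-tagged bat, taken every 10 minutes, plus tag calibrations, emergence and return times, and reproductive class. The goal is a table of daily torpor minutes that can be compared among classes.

1. Calibrate the readings, remove invalid ones, and pool each bat's whole record. A single day may contain no warm spell.

2. Calculate each bat's cutoff as its 80th percentile minus 3°C. Bats can stay cold for days and show cool skin even at departure, so either the mode or the pre-emergence reading may set the cutoff too low and conceal torpor. The percentile draws on warmth at any hour.

3. Plot the percentile and cutoff on every trace. Never skip this, because the percentile represents a warm animal only when more than roughly a fifth of readings are warm. Cutoffs of about 29°C or less, or long cold periods classed as normal, indicate failure.

4. Compare cutoffs among classes. Early-spring and post-lactating females are especially prone to low values, which can bias class differences.

5. Mark a bout wherever two or more successive readings fall below the cutoff. This keeps a lone dip from counting.

6. Delimit days from the last return to the following emergence, using midnight to midnight when the bat stays in overnight. Discard days lacking more than 60 minutes, since gaps can hide bouts.

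7. Add up each day's bout minutes and record its minimum skin temperature. The minimum provides evidence independent of the cutoff.

8. Retain bats that failed step 3, but label their durations as lower bounds because torpor was probably missed. No percentile can fix an entirely cold trace.

9. Repeat with a higher percentile, with different margins, and with failed bats omitted, then see whether the minima show the same class pattern. These untested safeguards are meant to expose fragile conclusions.

10. State the limits in your report. The percentile and margin are practical choices without physiological validation, and skin may differ from core by up to 6°C. Firmer thresholds require concurrent core or metabolic measurements.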